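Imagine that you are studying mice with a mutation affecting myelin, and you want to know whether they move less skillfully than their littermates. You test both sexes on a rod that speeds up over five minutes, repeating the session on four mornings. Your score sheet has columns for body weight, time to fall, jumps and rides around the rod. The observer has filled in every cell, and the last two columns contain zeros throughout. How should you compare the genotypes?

Start by asking what the mice were doing while the clock ran. Sometimes a mouse that can no longer keep up wraps itself around the rod and goes around as a passenger. When that happens, time to fall mixes walking with holding on, and a poor grip can pass for poor coordination. You would then want the time of the first ride, the time of the fall and the number of rides, so you could see where the groups part company.

Now look at your sheet. Someone watched for rides, and there were none in either group. A clock stopped at the first ride or fall would read exactly the same as a clock stopped only at the fall. The ordinary measure is the right one, so let us use it.

First, draw each animal's fall times across trials, and mark any that reached five minutes. If lots did, the task was too easy to distinguish the better performers, and you should add a steeper ramp.

Second, run a repeated-measures analysis, with genotype and sex varying between animals and trial varying within them. Remember that testing one mouse again does not give you another mouse.

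Third, estimate how many seconds separate the genotypes, and put a confidence interval around that figure. A wide interval that includes zero leaves the question open.

Fourth, ask whether the groups improve at different rates. That is your evidence about learning, which is distinct from overall performance.

Fifth, look at the weights, because body size can influence this task.

If the mutants fall earlier, you can say that they lose pace sooner, which is consistent with impaired coordination. If you also suspect that they are weak, measure their grip strength before saying so.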